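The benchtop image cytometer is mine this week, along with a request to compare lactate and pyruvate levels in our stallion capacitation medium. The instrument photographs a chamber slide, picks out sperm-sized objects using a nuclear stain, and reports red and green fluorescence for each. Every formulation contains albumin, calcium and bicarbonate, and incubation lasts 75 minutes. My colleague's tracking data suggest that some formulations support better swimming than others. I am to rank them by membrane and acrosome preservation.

What will the size filter discard? In these media, active sperm join head to head, and the software will reject those large objects just as a flow gate would. The remaining singles will be disproportionately dead. My best medium could rank last, with falsely low integrity and falsely high total acrosome reaction. In flow cytometry the integrity shortfall can be 20–30 points, though I cannot assume the same size here.

I need to separate the cells, but that damages living membranes, so their status must be recorded first. After taking a motility aliquot, I will label with fixable red viability dye for half an hour and fix in 2% paraformaldehyde. Next come a wash, ten minutes in 1% Triton X-100, another wash, and FITC-PSA in Accumax, plus the nuclear stain. Low red will mean membrane-intact, and low green will mean reacted.

This preparation comes from flow cytometry, so it needs validating on slides. I will confirm that integrity is close to or above total motility in the liveliest samples, and search the raw images for leftover aggregates.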